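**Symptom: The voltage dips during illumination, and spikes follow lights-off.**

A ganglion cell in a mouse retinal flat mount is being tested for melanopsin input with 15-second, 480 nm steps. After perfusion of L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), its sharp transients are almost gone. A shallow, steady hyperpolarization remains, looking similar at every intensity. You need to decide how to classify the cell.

**Probable cause:** DNQX at this dose can spare some GluK1 kainate signaling, so the OFF pathway still excites the cell in darkness. Losing the transients does not prove blockade.

**Remedy:** Supplement the three drugs with 1 μM ACET, a GluK1 antagonist. Repeat the steps, comparing the lower voltage envelope in the final five seconds with baseline. OFF leakage should nearly disappear, whereas slow melanopsin depolarization survives.

**Check:** Not every lab finds leakage, and array recordings may hide it. Confirm it in your own voltage traces, with a time-matched control for slow drug wash-in.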